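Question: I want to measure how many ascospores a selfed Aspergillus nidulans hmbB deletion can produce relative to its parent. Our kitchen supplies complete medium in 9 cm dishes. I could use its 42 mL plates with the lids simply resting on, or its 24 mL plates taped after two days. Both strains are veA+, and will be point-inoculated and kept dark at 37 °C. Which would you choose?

Best answer: With either option, you are judging a standard and an altered version under one condition. If the alteration changes what conditions it tolerates, some of the measured gap comes from your choice. Membrane researchers face this when a silicone oil pretreatment works for pure lipid but leaves a lipid-polymer blend leaky, possibly by disrupting packing. The polymer gets blamed for an avoidable fault.

Your parent, like the pure lipid, performs either way. The mutant is the sensitive one, and tape would understate its attainable yield several hundredfold without any warning from the control.

Take the 42 mL plates. Although sealing is the traditional encouragement to self, hmbB deletions make normal-sized cleistothecia on 40–45 mL left unsealed, and tiny, almost empty ones on taped or ordinary unsealed plates. They probably want a middling oxygen supply, though that is inferred.

Keep the plates out of airtight containers, watch for drying, and leave the colonies free edges, because the few large bodies develop there. Count at least ten individually and note how common they are. They need four to six weeks to fill, losing viability throughout, so harvest at four if you want any live spores.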